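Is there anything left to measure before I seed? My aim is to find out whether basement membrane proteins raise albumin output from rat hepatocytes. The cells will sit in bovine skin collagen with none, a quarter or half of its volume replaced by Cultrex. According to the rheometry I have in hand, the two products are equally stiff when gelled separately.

Best answer: Yes, measure the mixtures, because equally stiff ingredients need not make an equally stiff blend. Dilute oligomeric collagen softens when Matrigel of similar stiffness makes up half or three quarters of the volume. That pattern isn't established for your products, so test them.

Set an acceptable difference in advance, then measure the storage modulus, G′, of both pure gels and both blends, including the one with only a quarter Cultrex. If they agree within your limit, seed. Otherwise, reformulate and remeasure, or state that stiffness confounds the albumin comparison.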